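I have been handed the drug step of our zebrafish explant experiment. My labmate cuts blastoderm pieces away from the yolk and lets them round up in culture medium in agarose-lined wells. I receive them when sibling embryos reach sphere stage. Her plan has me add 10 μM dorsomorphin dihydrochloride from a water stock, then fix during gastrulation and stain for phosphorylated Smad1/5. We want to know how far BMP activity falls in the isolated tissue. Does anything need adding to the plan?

A weak response to this salt at 10 μM can reflect a chorion left on, according to one laboratory's unquantified observation. That matters when whole embryos are dosed as collected, and I would dechorionate those first. My samples, though, are cut pieces of blastoderm lying directly in the medium. No chorion surrounds them, so there is nothing to remove. I will follow her plan as written, adding drug to the treatment wells and an equal volume of water to controls, then fixing at matched stages and comparing nuclear staining.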